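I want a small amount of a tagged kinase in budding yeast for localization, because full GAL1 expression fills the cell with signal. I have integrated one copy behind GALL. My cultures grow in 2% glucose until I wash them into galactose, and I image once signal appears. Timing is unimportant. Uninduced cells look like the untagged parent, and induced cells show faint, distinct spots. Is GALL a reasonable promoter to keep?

Yes, keep it. GALL causes trouble when cells wait in raffinose, where repression rests on Gal80. There it leaks more than the much stronger GAL1, probably because it retains only one of two paired Gal4 sites. Your cells stay in glucose until induction, so Mig1 supplies additional repression and that weakness does not come into play. Low induced output is also exactly what you want. Wash out the glucose thoroughly, allow for the lag in induction, and image alongside your usual untagged and uninduced controls, expecting brightness to vary between cells.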